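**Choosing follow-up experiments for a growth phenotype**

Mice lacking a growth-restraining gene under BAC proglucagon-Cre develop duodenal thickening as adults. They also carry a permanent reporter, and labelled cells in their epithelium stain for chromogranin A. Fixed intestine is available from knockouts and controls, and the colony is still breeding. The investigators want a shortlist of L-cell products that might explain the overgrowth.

First establish which cells are responsible. This driver also recombines in hormone-negative villus mesenchyme, which emerges postnatally and can apparently cause overgrowth after tumour suppressor loss. Chromogranin A cannot identify it. Stain adult knockouts and controls for GLP-1, vimentin and α-smooth muscle actin, and score the lamina propria as a primary compartment, seeking labelled, GLP-1-negative spindle cells across many villi. If they are present, test gene expression and recombination in separated stroma and epithelium. Where both express the gene, shortlist L-cell products only after an epithelium-restricted driver reproduces the thickening.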